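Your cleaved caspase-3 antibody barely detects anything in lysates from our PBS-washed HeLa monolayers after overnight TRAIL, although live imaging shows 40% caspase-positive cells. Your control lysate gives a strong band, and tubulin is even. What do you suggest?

The most likely explanation is that the apoptotic cells are being lost with the medium and PBS wash. HeLa cells round up and detach as they die, so the remaining monolayer is mostly survivors, with normal tubulin but little cleaved caspase-3. The strong control band shows that the antibody and detection are working.

For your next harvest, collect the medium and any washes, and spin at 500 g for five minutes at 4°C. Rinse the pellet once in cold PBS, spin again and combine it with the adherent cells in lysis buffer containing protease inhibitors. About 100 µl per well of a six-well plate keeps the lysate concentrated. Harvest untreated cells the same way, and load 30 to 50 µg per lane.

To confirm the cause, run the floating and attached fractions from one extra well separately. A strong band in the floating fraction settles it. Looking under the microscope before and after washing will also show whether the caspase-positive cells disappear.

If the pooled lysate is still weak, consider these next:

- Overnight may be too late. TRAIL often activates caspase-3 within a few hours, and late apoptotic cells leak or degrade the protein while some imaging dyes remain bright. Try harvesting at 2, 4 and 6 hours.

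- A modest signal may be getting lost in transfer, even though the strong control is visible. The fragments are only 17 and 19 kDa, so use a 15% or gradient gel, a 0.2 µm membrane and a shorter transfer, then incubate with primary antibody overnight at 4°C.

Probing for cleaved PARP at 89 kDa gives a useful independent readout, and HeLa cells treated with 1 µM staurosporine for four hours will test your whole harvesting procedure. If that sample also lacks cleaved caspase-3, please send us the blot images, lysis buffer recipe and antibody lot number so we can investigate.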